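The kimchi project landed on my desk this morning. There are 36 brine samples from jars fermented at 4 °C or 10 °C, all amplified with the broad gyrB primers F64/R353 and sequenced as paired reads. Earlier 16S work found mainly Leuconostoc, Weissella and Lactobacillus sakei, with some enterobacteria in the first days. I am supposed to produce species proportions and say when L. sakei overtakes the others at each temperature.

My instinct is to keep only true gyrB reads, since one single-copy gene sounds cleanest. But these primers also copy parE in Firmicutes, and unevenly. It makes up around 60–90% of reads from Leuconostocaceae and only about 30% from L. sakei. Filtering would shrink Leuconostoc counts 2.5- to 10-fold and L. sakei counts just 1.4-fold, making the takeover look too early.

So I will extract both genes from several genomes per species, trim them to the amplicon, label them and classify against the combined set. Identity cutoffs will come from distances within and between those species.

For each brine, a species' proportion will be its gyrB plus parE reads divided by the sample total for both genes. I will not divide by two, because summing does not generally inflate the species rich in parE.

I have no measured shares for kimchi, so I will check that parE / (gyrB + parE) stays fairly steady within each species. Leuconostoc may still read low, so I will check a mock community and run qPCR around the crossover.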